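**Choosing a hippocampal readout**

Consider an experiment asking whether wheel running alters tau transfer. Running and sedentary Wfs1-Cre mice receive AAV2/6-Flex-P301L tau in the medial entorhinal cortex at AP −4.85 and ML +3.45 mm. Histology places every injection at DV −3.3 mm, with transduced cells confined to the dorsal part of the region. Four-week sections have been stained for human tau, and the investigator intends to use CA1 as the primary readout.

Count tau-positive CA1 somata, divide by CA1 area, and compare the groups using one value per mouse. The intended readout suits these animals.

The choice needs rethinking when injections sit more ventrally, because Wfs1-Cre alone does not fix where tau goes. At the same AP and ML, DV −3.7 favors the dentate gyrus and labels CA1 more weakly. Here, every injection is confirmed at DV −3.3 and remains dorsal, where CA1-selective spread is expected. There is therefore no reason to change the endpoint or divide the cohort by placement.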